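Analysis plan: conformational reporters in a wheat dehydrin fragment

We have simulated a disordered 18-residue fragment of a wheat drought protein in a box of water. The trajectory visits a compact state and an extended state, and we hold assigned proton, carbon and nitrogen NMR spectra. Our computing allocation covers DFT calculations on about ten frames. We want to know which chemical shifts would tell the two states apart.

All DFT shifts will be calculated in continuum solvent, with no explicit waters. Retaining the hydration shell would improve absolute amide proton shifts, but every frame holds a different water arrangement that the spectrometer would average away. With five frames per state, the resulting scatter can hide most conformational differences. The continuum's offset largely cancels on subtraction.

1. We will select a representative frame for each state and its four nearest matches, within about 2 Å RMSD.
2. We will relax each peptide with PM7 inside its frozen first water shell to preserve the conformation, then delete the waters.
3. We will run UCBShift-X, SPARTA+ and PPM first. They cover fewer nuclei than DFT but tend to separate states at least as well.
4. We will calculate GIAO shieldings with ωB97X-D3/cc-pVDZ and COSMO (ε = 78.4). If necessary, each residue will be treated in a capped fragment containing all residues within 4 Å.
5. We will convert shieldings using δ = σ(reference) − σ + δ(reference).
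6. We will score every nucleus, since atom type is a poor guide, using S = |mean_A − mean_B| / √[(s_A² + s_B²)/2], where s is the within-state standard deviation. S above 3.29, meaning under 10% overlap for Gaussians of equal width, will count as sensitive.
7. We expect most nuclei to fail, and will inspect the numerator and denominator to see why. We will favor those flagged by several methods and mark as doubtful any amide that trades a water hydrogen bond for an internal one.

Measured shifts average over the ensemble, so they will serve only to reveal offsets. Cleaner separation does not prove greater accuracy. Because support for this approach is narrow and results differ between labs, we will repeat a few residues with waters retained and compare the scatter.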